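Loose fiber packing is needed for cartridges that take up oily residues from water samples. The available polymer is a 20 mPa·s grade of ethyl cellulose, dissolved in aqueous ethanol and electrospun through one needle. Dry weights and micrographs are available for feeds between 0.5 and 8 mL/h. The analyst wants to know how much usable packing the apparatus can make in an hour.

Output equals feed rate times polymer mass per volume times collected fraction. Time spent at the tip equals droplet volume divided by feed rate, so faster feeding should reduce drying and clogging. In flight, ethanol loss enriches water, which may precipitate fibers before they dry. Early instability therefore need not be the ceiling. The 10 mPa·s grade can recover at 100–150 mL/h, giving uniform, porous fibers from a retracted cone. This grade needs its own check, so screen 10, 30, 60, 100, and 150 mL/h in a hood, and weigh dried output at the fastest steady, bead-free setting.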